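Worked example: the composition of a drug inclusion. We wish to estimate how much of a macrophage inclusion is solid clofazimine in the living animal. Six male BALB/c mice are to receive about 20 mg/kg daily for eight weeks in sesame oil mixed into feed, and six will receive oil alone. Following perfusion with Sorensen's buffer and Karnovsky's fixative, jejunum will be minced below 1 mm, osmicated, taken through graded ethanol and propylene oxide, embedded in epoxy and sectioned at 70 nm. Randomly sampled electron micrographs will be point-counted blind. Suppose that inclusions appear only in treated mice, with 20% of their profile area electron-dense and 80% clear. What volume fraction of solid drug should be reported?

No volume fraction of solid drug should be reported from these micrographs. The 20% describes electron-dense material remaining after processing.

With random sampling, area fraction does estimate volume fraction, so the counting is sound. The difficulty is whether either phase can be identified as drug. Could processing have rearranged the contents enough to matter? Small shifts that conserved each phase would change the pattern while leaving the fraction much the same. Here, however, material will be removed. Clofazimine is a small, very lipophilic molecule that aldehydes do not reliably anchor, and pieces below 1 mm are washed repeatedly in large excesses of ethanol and propylene oxide, which dissolve it. Much of the drug is likely to leave before the resin sets.

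The clear 80% may therefore be largely the space that crystals occupied, while the dense 20% may be osmium-stained lipid and protein, with any layering possibly created during extraction. Reporting 80% is also unjustified, because clear space could have held water or extracted lipid. The oil-only mice show that inclusions depend on treatment, but contain no drug with which to reveal its loss.

To obtain the fraction, examine unfixed, solvent-free cryosections by polarised light and Raman microscopy to identify crystalline drug. Then isolate inclusions in aqueous buffer, measure their total volume, and assay their clofazimine by HPLC. Drug mass divided by crystal density, then by inclusion volume, gives the estimate.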